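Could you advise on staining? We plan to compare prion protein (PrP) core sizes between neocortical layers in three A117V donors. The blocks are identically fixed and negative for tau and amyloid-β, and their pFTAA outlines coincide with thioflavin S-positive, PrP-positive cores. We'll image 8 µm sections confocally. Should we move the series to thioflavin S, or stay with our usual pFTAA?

Stray signal from tangles is what most people would fear, but your blocks have no tau. The subtler issue is relying on one probe, which can overlook forms lacking its binding site. An antiserum against a bare peptide, for instance, can miss the protein once a fatty acid is attached nearby.

Oligothiophenes have such a gap. In F198S cerebellum, pFTAA can leave real cores dark and illuminate rims, probably amyloid-β, which would ruin a size measurement. But that requires cores that the dye fails to label. Yours are A117V neocortical cores, and the outlines already agree in these very blocks.

Stay with pFTAA. Use the same imaging settings across layers, and measure the cores as usual.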